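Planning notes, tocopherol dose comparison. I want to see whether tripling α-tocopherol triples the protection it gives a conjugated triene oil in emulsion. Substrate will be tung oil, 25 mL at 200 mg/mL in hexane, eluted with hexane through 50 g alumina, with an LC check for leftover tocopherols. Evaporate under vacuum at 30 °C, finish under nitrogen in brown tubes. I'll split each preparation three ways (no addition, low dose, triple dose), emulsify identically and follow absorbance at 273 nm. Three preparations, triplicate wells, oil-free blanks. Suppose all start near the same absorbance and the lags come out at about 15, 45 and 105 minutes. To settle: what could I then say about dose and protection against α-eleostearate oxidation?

I could say that tripling the tocopherol roughly triples the protection, measured as added lag. Subtracting the 15-minute control leaves 30 minutes for the low dose and 90 for the triple dose. That fits a chain-breaking antioxidant being consumed at a steady rate, and applies over this dose range in this emulsion.

Could the alumina have changed the substrate? Eleostearate is bound in triglycerides, which largely elute while polar tocopherols, peroxides and free acids stay behind. Any loss would also be shared by all three arms, because I split after stripping, and the similar starting absorbances indicate comparable triene loads. The proportionality stands, with its precision set by the three preparations.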